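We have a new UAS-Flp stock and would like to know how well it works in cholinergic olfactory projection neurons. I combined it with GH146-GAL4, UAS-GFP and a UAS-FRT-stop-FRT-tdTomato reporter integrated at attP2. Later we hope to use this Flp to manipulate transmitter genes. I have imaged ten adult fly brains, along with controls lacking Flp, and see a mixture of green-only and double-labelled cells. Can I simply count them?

The reporter sits at attP2, a well-characterised landing site that permits UAS expression in a wide range of neurons. You can count the cells as planned.

Cell identity becomes a concern when a UAS reporter lies within a gene that the target cell shuts off. A cassette in Gad1 or VGlut, for example, may give no signal in cholinergic neurons even with GAL4 and Flp present. Your reporter does not depend on such a locus, so there is no need for host-gene staining or a cross to a broad driver.

Set the red threshold from the controls lacking Flp. Pick out the projection neurons by GFP alone, and then score each for tdTomato. Divide double-labelled cells by GFP-positive cells within each brain, and report the mean and spread of the ten values with the age and rearing temperature. This is a reasonable, slightly conservative estimate of how often your Flp excises this stop cassette. Other Flp targets may recombine at different rates, so measure those when you come to use them.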